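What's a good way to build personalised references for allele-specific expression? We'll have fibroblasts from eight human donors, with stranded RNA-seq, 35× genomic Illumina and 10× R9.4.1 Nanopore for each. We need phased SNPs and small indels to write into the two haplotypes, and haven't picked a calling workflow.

Your genomic datasets overlap in what they measure, but differ greatly in depth and accuracy. Letting a weak source vote on questions that a strong one already answers can add more confusion than information. In your case, erratic long-read alleles at repeats could put false indels into a haplotype, penalising its RNA alignments and mimicking allelic imbalance.

Joint calling with 10× R9.4.1 can double or triple the error of adequate Illumina data, particularly for indels, even with a model trained for that mixture. Reports are mixed, so compare both approaches at your depths on a truth genome outside the training set, scoring indels separately. Unless the joint calls come out ahead, call variants from Illumina alone, then use the Nanopore reads to phase those fixed genotypes. Reconsider combining if you reach about 30× Nanopore and need duplicated genes.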